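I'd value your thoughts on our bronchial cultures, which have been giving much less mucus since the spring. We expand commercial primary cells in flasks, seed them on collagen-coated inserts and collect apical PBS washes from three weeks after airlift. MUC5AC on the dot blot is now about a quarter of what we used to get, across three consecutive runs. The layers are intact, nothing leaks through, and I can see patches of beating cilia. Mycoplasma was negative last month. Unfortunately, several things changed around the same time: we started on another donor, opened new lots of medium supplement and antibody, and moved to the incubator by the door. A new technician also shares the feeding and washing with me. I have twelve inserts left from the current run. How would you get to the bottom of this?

My best bet is the donor, since MUC5AC output easily varies fourfold between donors. Next come the supplement, antibody, washing technique and incubator. I'd check the measurement first because that's quickest.

1. Blot a frozen pre-spring wash beside current washes in serial dilution, using both antibody lots if possible. If the old wash also reads low, suspect the antibody and retitrate or replace it.
2. Clear all twelve inserts of mucus, then wash six each with the technician 48 hours later. If yields differ, standardise volume, soak time and interval. Ask whether mucus gets aspirated during feeding.
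3. Fix three inserts for Alcian blue/PAS. Plentiful goblet cells point to collection or detection, while few point to differentiation.
4. Give three inserts basolateral IL-13 at 10 ng/mL for seven days, move three to a quieter incubator, and leave three as controls. A strong IL-13 response shows the cells can still make mucus. Check CO2, temperature and humidity too, as a week may be too short for recovery.

If differentiation is the problem, run the old and new donors at matched, low passage in the current and another supplement lot, with three inserts per combination. Use fresh, light-protected retinoic acid if you add your own. If the old donor is gone, screen two or three others and reserve vials of the best.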